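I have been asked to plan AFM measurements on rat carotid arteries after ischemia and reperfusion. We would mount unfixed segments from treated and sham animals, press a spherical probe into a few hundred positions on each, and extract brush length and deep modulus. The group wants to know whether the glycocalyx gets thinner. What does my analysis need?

Curves from a single vessel can come from two kinds of surface. In mouse aorta, covered patches give long brushes and deep moduli around 1 kPa, while depleted patches give short brushes and roughly fivefold higher moduli. Rat carotid may well behave similarly, so I should look.

If it does, my mean length would fall as depleted area grew, even with the surviving coat unchanged. I would also distrust the short lengths as thicknesses, since I suspect they mainly reflect cells getting stiffer as the probe goes deeper.

So I need a plot of log deep modulus against log length before any averaging. I also need paired segments for hyaluronidase, 5 U/ml for 2 h. If there are two clusters, digestion should fill the short, stiff one and leave both centers about where they were. Any other response sends me to a glycocalyx stain.

One long, soft cluster means I pool. With two that pass, I will try sorting curves with a Gaussian mixture, giving the group a covered fraction and a length from covered sites alone.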